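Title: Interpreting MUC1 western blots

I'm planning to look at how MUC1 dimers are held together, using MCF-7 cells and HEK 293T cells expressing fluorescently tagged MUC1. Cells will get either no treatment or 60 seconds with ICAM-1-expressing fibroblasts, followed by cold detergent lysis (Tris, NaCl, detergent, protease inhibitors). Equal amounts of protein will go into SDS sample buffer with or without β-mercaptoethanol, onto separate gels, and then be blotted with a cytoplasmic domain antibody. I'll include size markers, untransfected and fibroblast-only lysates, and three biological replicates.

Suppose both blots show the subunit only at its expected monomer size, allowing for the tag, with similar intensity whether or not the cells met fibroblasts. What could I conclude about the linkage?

Let's draw the two predictions. A disulfide-linked pair survives SDS, running at about twice the subunit mass until we add β-mercaptoethanol. A noncovalent pair normally falls apart on both gels, which matches our result.

Could we have broken a disulfide accidentally? Lysis releases glutathione, and we have no alkylating agent, but those thiols are greatly diluted and kept cold. Unblocked cysteines in an aerated lysate more commonly form extra disulfides. SDS itself doesn't reduce them, and separate gels prevent reductant from diffusing between lanes. We would need almost complete cleavage in both cell types and every replicate, which is unlikely.

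Could linked material be hiding in the well or transferring poorly? If it were a substantial pool, reduction should release it and noticeably strengthen the monomer band. Nothing described suggests that.

So we can conclude that there is no detectable disulfide-linked or other SDS-stable dimer of this subunit, either at rest or after 60 seconds with ICAM-1-expressing cells. Any dimers present are most likely held together noncovalently. Because SDS separates such pairs, these blots don't themselves establish that dimers exist or whether contact changes their abundance. For that separate question, we would cross-link before lysis or co-immunoprecipitate differently tagged subunits.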